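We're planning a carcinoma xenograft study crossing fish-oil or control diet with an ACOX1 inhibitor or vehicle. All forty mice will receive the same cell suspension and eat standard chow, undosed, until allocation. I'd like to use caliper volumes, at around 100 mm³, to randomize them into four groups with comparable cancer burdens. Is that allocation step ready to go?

You are letting overall bulk represent one constituent, which overstates it when other material takes up room. To distort a comparison, though, that material's share must differ between groups. This can happen under ACOX1 inhibition on fish oil, where cancer cells dwindle while fluid, necrosis and possibly stroma apparently maintain the size. That is why efficacy is judged from non-necrotic, pan-keratin-positive cells across whole sections.

At allocation, however, your mice will all have had the same cells, the same chow and no drug. Nothing will yet have made composition differ systematically between groups. Go ahead: measure with calipers, rank by volume and randomize within blocks of four.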